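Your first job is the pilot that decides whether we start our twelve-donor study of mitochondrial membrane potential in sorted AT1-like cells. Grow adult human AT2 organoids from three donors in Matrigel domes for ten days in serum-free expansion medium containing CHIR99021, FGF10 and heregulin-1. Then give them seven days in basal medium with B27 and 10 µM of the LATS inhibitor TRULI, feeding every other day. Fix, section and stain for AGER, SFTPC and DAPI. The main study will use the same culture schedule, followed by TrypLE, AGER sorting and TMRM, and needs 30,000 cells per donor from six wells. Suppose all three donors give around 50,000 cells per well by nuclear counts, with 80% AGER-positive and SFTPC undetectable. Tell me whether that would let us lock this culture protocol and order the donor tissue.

Six wells at 50,000 cells and 80% AGER positivity give us 240,000 candidate cells per donor. We need 30,000, so 12.5% must make it through to the assay. That sounds comfortable, but first we should ask what the pilot has established.

Could the cells simply have stayed AT2? Strong AGER staining with undetectable SFTPC argues against that and reasonably supports the label AT1-like. Could the counts mislead us? Sections can overcount nuclei, and twelve donors will vary more than three, but even half the yield leaves 120,000 cells. That alone would not stop us, although it raises the required recovery to 25%.

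Recovery is the quantity we haven't measured, because fixed sections count cells that never had to come apart. If we assume 60% release as single cells, 80% viability and 60% recovery through staining and sorting, we get about 69,000. With 25% release and 50% viability, we get only 18,000. Nothing in the pilot separates those cases. AT1-like differentiation can produce thin, tightly joined cells that are hard to release intact, and longer digestion risks damaging them.

Both estimates also assume that the sorter sees every AGER-positive cell. Staining in sections can include intracellular protein, whereas sorting needs an extracellular epitope that survives TrypLE. Cells that exclude a viability dye may also have depolarised mitochondria. These are risks rather than predicted failures, but fixing them could mean changing the differentiation time or culture format, the very things we would be locking. Eighteen more pilot wells cost little beside tissue from twelve donors.

I am confident that this result alone would not justify locking the protocol or ordering. Let's grow six extra wells per pilot donor and take them through the actual TrypLE, AGER sort and TMRM procedure on day 17. We lock and order if each donor gives at least 30,000 live sorted cells with a TMRM signal that collapses with FCCP.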